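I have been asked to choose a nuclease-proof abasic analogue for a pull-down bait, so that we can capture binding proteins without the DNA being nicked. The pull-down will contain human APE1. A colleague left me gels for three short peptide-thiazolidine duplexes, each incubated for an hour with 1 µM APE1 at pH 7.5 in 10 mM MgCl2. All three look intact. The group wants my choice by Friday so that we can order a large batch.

My choice rests on "intact" meaning resistant, and these gels only show that at high magnesium. APE1 can barely touch such an adduct there, yet cut it at around 20 nM when MgCl2 is 0.1 mM and the pH is 6.8. A low-magnesium pull-down could therefore nick my bait.

I'll retest all three in the original buffer, in 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, and in our binding buffer. I must budget for stock EDTA, or I could create false resistance by chelating the metal.

I'll cover 0.1–600 nM enzyme at 30°C for 40 minutes, then extend to the full pull-down duration, since incision stays slow even at saturation. Enzyme-free and EDTA reactions will reveal spontaneous reversion, and a plain abasic duplex will verify activity.

If an adduct band fades faster than its controls, I'll use 3′-labelled material to see whether the downstream piece is retarded by attached peptide. That would confirm direct cutting.

I can't assume that all three peptides behave alike. Each recommendation will state the buffer and duration for which the bait survived.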